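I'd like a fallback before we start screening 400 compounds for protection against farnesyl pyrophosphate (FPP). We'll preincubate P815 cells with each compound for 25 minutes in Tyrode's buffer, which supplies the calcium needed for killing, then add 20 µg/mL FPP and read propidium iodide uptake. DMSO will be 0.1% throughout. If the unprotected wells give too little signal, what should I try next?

Your buffer has two effects: it enables the response, and it can react with the trigger. When such a reaction gives something insoluble, a weak response may reflect loss in the liquid, and adding more trigger is an expensive way to make up for it.

FPP can precipitate with calcium, so your cells will probably see less than you add. Tyrode's generally calls for 30–60 µg/mL, and at 20 you could wrongly decide that the cells are too resistant for screening.

Before buying more lipid, move calcium to the end. Wash twice in calcium-free PBS and do your compound preincubation in 0.9% NaCl with the dye. Add FPP, wait 10 minutes, then add CaCl₂ to 2 mM and read immediately. Expect death from about 9–12 µg/mL, though some of that gain may come from the other buffer differences. Titrate from 6 to 30 µg/mL in small steps, and screen at the lowest reproducible dose, probably 12–30, with the same 10-minute gap between lipid and calcium in every well.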